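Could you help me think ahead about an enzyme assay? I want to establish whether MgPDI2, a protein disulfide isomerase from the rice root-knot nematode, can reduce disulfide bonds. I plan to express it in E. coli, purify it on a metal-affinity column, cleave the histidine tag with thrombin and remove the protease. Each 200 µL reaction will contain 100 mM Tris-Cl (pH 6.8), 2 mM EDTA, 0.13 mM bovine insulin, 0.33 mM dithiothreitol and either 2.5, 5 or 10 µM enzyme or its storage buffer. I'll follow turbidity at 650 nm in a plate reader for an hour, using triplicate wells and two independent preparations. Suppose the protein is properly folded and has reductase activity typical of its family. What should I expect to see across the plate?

I start with what makes the wells cloudy: reducing insulin's interchain disulfides releases the B chain, which aggregates. Dithiothreitol can do that alone, so could I credit the enzyme with its work? At 0.33 mM and pH 6.8, little of it is in the reactive thiolate form, and the reaction is slow. It would have to precipitate insulin almost as quickly as micromolar enzyme to obscure the result, which is unlikely. The storage-buffer wells measure that background anyway.

If I reached a wrong answer with those wells looking fine, the cause would have to arrive with the protein. An E. coli reductase such as thioredoxin could follow both preparations and give a dose response. But it would need to be present at a substantial fraction of a micromolar or more to imitate a strong result. That means appreciable contamination by a protein with no particular affinity for the column, which is unlikely in a preparation that looks clean on a gel.

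The enzyme itself might also precipitate and scatter light, which buffer wells would miss. A folded, soluble protein at these concentrations is unlikely to produce a large rise after a lag, though, and a well without insulin would settle it.

So I expect all wells to start clear, with the enzyme wells showing a lag followed by rising absorbance at 650 nm. The 10 µM wells should rise first and fastest, followed by 5 and then 2.5 µM, with onset roughly within several minutes to half an hour. The higher doses may approach similar plateaus because insulin is limiting. Buffer wells should stay nearly flat, perhaps rising late in the hour. I would compare lag times and maximum slopes, without expecting strict proportionality. That pattern in both preparations would show that MgPDI2 catalyses disulfide reduction in vitro.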